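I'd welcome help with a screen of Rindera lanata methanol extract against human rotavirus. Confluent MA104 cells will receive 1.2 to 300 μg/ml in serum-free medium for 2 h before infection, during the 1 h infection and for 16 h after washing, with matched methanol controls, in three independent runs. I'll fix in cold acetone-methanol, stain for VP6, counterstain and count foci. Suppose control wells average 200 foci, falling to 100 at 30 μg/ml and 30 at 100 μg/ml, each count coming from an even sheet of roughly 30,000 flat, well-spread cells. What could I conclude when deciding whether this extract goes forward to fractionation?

Let's ask what else could remove foci, starting with the extract. It sits on the cells for 19 hours without serum to bind its harsher components, so toxicity is a fair thought. But to lose 50% and 85% of foci through cell loss, we would need comparable destruction of the sheet. We instead have about 30,000 flat, well-spread cells throughout, with infection falling from roughly 0.67% to 0.33% to 0.10%. Subtle metabolic stress is possible, but general injury sufficient to remove 85% of foci would probably cause some rounding or thinning.

Next we take the handling. Methanol is matched, and serum withdrawal and washing are shared by all wells. Washes could strip injured cells, but we would see gaps. Acetone-methanol precipitates VP6 in place and, with the rinses, removes much of the residual extract before antibody arrives, making masked staining unlikely.

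Finally, plant phenolics could bind virions or inhibit the trypsin normally used to activate rotavirus. Binding virions would itself be antiviral activity. Trypsin inhibition should matter little with a conventionally preactivated inoculum and a count dominated by first-round infection.

We can conclude that the extract inhibits rotavirus infection in these cells dose-dependently, with an EC50 near 30 μg/ml and 85% inhibition at 100 μg/ml, without visible cytotoxicity at either dose. That justifies fractionation. We should carry a viability assay alongside the fractions to put a number on selectivity, and use time-of-addition experiments later, since continuous exposure doesn't identify which step is blocked.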